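## Kernel and density change which states differ

In macaque resting-state fMRI with about 80 cortical regions, diffusion map embedding settings affect which states differ in principal gradient range (maximum minus minimum). A larger number of contrasts reach significance with a cosine kernel or higher density (the share of connections kept) than with BrainSpace's MATLAB defaults (normalized angle kernel, 10% density, alpha 0.5).

The defaults show a narrower range under ketamine and deep propofol anaesthesia than in wakefulness. Densities of 50% or 90% add light propofol and deep sevoflurane. Cosine adds both of those and light sevoflurane. Setting alpha to 0.1 or 0.9 leaves the conclusions unchanged.

If you run only the defaults, or vary only alpha, you risk reporting "no effect" for a contrast that is significant under other settings.

## What the extra differences mean

Greater sensitivity to real state changes is the likely explanation. In anaesthetised animals, the defaults detect a rise in range with weak central thalamic stimulation, but are inconclusive for stronger, more arousing stimulation. Cosine detects both, and neither kernel shows a significant rise when a non-arousing site is stimulated. However, the pipelines could carry similar effects, with noise nudging borderline contrasts across the significance threshold. For cosine, range could also partly track a sparse graph coming close to fragmenting through motion or physiology.

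## Which settings to run

Choose your primary analysis in advance. Keep alpha at 0.5 and, alongside the defaults, run cosine at 10% density and normalized angle at 50% and 90%. Higher density alone still leaves light sevoflurane undetected.

Cosine's extra detections occur with both BOLD and contrast-agent imaging in macaques. Whether the kernel, density and alpha patterns carry over to humans, other parcellations or states unrelated to anaesthesia is unproven, so vary all three there.

## Before claiming greater sensitivity

On your existing matrices, divide each setting's state difference by its scan-to-scan standard deviation, within subjects where the design allows. Compare these effects, and inspect motion and graph connectedness. If an alternative gives consistently larger effects in the same direction in low-motion, well-connected scans, prespecify it for new data. Otherwise, keep your planned analysis, claim no gain in sensitivity, and describe any disagreement as dependent on the pipeline.

Either way, report every variant, and vary kernel and density before concluding that a state leaves gradient range unchanged.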